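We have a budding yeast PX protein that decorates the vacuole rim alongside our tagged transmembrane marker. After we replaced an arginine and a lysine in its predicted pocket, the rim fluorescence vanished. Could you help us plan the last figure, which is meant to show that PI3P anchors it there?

Basic residues in a predicted lipid pocket can support protein association instead. In TKS5, R42A eliminates detectable lipid binding with little effect on endosomal recruitment, whereas R93A mostly retains lipid binding but eliminates MT1-MMP association and recruitment. Your paired substitution could likewise hide two defects.

Build the figure around single mutants. For each, measure lipid binding, rim intensity at matched expression, and co-immunoprecipitation with vacuolar candidates, including your marker. Test the isolated domain too. Credit PI3P only if localisation falls with lipid binding while partner association survives. If nothing separates, leave the mechanism open.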